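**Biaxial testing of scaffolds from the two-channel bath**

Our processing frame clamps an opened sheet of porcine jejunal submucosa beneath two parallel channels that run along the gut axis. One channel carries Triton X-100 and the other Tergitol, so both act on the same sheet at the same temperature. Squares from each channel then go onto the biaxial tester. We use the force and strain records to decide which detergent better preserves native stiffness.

1. **Map the sheet before clamping it.** With the serosa off, photograph the smooth and wrinkled regions, identifying them by their surface appearance. Because they run next to each other, each channel could cover a different material. Sharing a sheet does not make the channels equivalent, and neither does matching histology, collagen or residual DNA.

2. **Expose both regions to both detergents.** This is the essential step. Cut along the regional boundary and mount separate pieces of each region in each channel, allocating them at random for every pig. If the sheet must stay whole, turn it so that both channels cross both regions, and sample the regions separately afterward.

3. **Reserve untreated controls from each region.** Record their thickness and native DNA to support the labels. A control from the other region would confuse a starting difference with processing damage.

4. **Keep each test square within one region.** Mark the gut axis and measure the square's own thickness. Wrinkled tissue tends to be thicker, so a shared value would distort stress.

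5. **Analyze the two directions separately.** Use the same strain range for the specimens being compared. Triton can stiffen smooth tissue severalfold longitudinally while leaving wrinkled tissue almost unchanged. A Triton channel lying over wrinkled tissue could therefore look misleadingly gentle.

6. **Calculate matched differences.** For each pig, region and direction, subtract Tergitol stiffness from Triton stiffness, and compare each with its native control. Report means and confidence intervals across pigs, since squares from one animal are not independent. Keep regions apart unless their differences agree.

7. **Verify the pattern locally.** The supporting evidence is narrow. Compare regions given the same detergent and see whether the ranking repeats among animals.

8. **Review older runs.** Where each detergent occupied only one side, the records cannot rank them. Check any photographs and rerun before proposing a chemical mechanism.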